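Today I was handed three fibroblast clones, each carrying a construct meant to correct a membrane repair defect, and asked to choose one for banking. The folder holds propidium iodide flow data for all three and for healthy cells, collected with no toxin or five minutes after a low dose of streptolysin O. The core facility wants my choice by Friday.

Most people would split the peaks at the valley and pick the fewest bright cells. But a half-corrected clone may leak only slightly, shifting its dim peak while still passing. I'll gate at the 99th percentile of each clone's live no-toxin peak and count everything above as incompletely resealed, allowing for background. Since mild wounds and long recovery let stragglers catch up, I'll rerun at 50–300 ng/ml with one-minute repair, then bank whichever best tracks healthy cells. Experience elsewhere is mixed, so I'll check overlays and image attached cells first.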